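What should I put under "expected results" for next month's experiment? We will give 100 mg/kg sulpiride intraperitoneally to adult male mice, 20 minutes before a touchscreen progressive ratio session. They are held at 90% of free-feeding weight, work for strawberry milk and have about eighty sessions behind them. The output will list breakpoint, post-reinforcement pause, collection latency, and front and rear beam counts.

That list mixes things the mice have been taught with things they do of their own accord, and a single forecast would assume that both are equally easy to disturb. With borderline dopamine blockade, they needn't be. Spontaneous behaviour can give way first, probably because actions repeated many times to the same cues become relatively resistant.

Breakpoint clearly belongs with the taught behaviours. Collection latency and the pause look like pure motor measures, but they time steps in the same eighty-session routine. The beams are what will pick up incidental moving about. Since sulpiride gets into the brain poorly and our wait is short, exposure is likely to be marginal despite the large dose. If I reasoned from a steady breakpoint to steady locomotion, I would predict too much movement, and might dismiss a real decline as a sensor fault.

I'll therefore write two predictions. Breakpoint, pause and collection latency should stay close to vehicle. Beam-break rates should fall at both ends of the chamber, by roughly 30%, a size that rests on limited evidence for this regimen and doesn't follow from the training explanation. To test this, I'll include vehicle sessions within the experiment and divide each beam's count by that session's length. If both predictions hold, I'll describe an active drug that reduced movement while sparing trained responding.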